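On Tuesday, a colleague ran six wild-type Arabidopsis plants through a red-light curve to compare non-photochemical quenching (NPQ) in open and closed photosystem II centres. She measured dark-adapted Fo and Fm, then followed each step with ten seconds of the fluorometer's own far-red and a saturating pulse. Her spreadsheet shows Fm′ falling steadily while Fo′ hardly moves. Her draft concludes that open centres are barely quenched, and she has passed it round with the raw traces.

Fluorescence readings arise from the leaf's yield multiplied by the measuring-light intensity. Internal far-red can nudge that intensity upwards, cancelling much of a real fall in Fo′. The conclusion is therefore premature.

She should toggle far-red over an inert fluorescent standard at Tuesday's settings, checking a non-fluorescent blank for offsets. Every reading under far-red must then be divided by the standard's on/off ratio. Next she should remove a constant photosystem I background from all signals, testing values near 30% of Fo. Open-centre NPQ is then (Fo/Fo′ − 1) × Fm/Fo.

Her traces also allow a cross-check. Taking F′ immediately before each pulse, she should plot Fm/F′ − 1 against Fm/Fm′ − 1 for each leaf, using only reopened centres with actinic light off. The slope estimates the open-to-closed ratio from readings too close together for relaxation to explain the difference, and it should match her direct ratio. Roughly two-thirds is plausible for wild type, although that figure cannot replace her own measurement.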